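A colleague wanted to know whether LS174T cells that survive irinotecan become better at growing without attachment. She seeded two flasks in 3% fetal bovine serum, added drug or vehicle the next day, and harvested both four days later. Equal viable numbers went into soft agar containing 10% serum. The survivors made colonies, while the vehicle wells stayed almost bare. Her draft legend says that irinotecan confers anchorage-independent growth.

That legend may credit the drug with an ability the cells already had. Five days in 3% serum can nearly abolish this line's colony formation, even with 10% in the agar. Evidence for this is limited, so she should repeat the pair alongside untreated cells grown in 10% throughout. If those grow while viable low-serum controls fail, her baseline was suppressed. If survivors exceed only the low-serum control, she should report an increase under that condition. Claiming a broader gain requires drug to beat vehicle after full-serum treatment too.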